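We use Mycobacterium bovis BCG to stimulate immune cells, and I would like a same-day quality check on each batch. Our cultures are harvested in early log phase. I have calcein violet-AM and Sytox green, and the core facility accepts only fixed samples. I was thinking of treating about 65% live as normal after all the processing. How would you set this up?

The violet signal arises when esterases convert the dye inside cells, while strong green signal appears when Sytox crosses damaged membranes. In M. tuberculosis, loading is efficient and formaldehyde preserves both signals, so young cultures read roughly 90–95% calcein-only and at most about 5% Sytox-only. Start from that expectation, because calling 65% normal could conceal an ageing batch or a misplaced gate.

1. Freshly dissolve a calcein violet-AM vial in 25 µl DMSO. Add 0.5 µl per 100 µl of dilute culture, plus Sytox to 0.2 µM.
2. After one hour in darkness at 37°C, spin at 2,900 × g for two minutes and fix in buffered 4% formaldehyde for 30 minutes. Validate inactivation before visiting the core.
3. Let unstained cells define calcein positivity, but fit the green boundary around the full live cluster of a fresh, dual-stained culture. Living cells carry some Sytox background.

Those percentages come from one laboratory's tuberculosis strain, and BCG can clump. Check that known mixtures of fresh and heat-killed BCG return their proportions before adopting a pass mark.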